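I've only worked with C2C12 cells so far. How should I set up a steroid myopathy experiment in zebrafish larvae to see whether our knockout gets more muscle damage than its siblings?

I'd give dexamethasone from 4 to 6 dpf, then make the larvae swim with a heat challenge just before fixing. Steroids mainly cause atrophy, as in C2C12 myotubes, and resting larvae probably swim too little to tear weakened fibers, so both genotypes can otherwise look intact.

1. Incross heterozygotes and raise the embryos in E3 at 28.5°C. Score blind and genotype afterward. Check your animal approval, since protection commonly starts at 5 dpf.
2. Pilot 10, 50 and 120 µM dexamethasone on wild types, with 0.1% DMSO in every group, including controls. Choose a dose that induces fbxo32 without edema or deaths.
3. Treat about 20 larvae per well in 5 mL in six-well plates, refreshing daily and leaving all groups unfed. Only a quarter will be homozygous, so allow about 80 per condition and repeat with three clutches.
4. Split the vehicle and steroid groups into rested and challenged sets. Start with one hour awake in medium at 39°C, adjusting until treated wild types show mild damage and vehicle controls stay nearly intact. Shorten it if larvae die, and check that both genotypes swim comparably. Heat also stresses proteins, so report the result as detachment under heat challenge. Two hours in 1% methylcellulose in E3 is an alternative load to pilot.
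5. Only then anesthetize in about 0.016% tricaine and promptly photograph between crossed polarizers at fixed exposure and orientation. Dark patches suggest damage, while uniform dimming can mean thinner muscle. Record body length too.
6. Fix overnight in 4% PFA at 4°C, take the heads for genotyping, and permeabilize and stain the trunks with phalloidin. Count detached fibers per larva, and measure fiber width in the same somites near the anus.
7. Confirm the drug response by qPCR for fkbp5, fbxo32 and trim63a in separate, unheated larvae, genotyping before pooling.

Test the genotype by treatment interaction, accounting for clutch, because you want to know whether steroid harms mutants more than it harms siblings. Keep each larva in its own numbered well from imaging onward so that pictures and genotypes stay matched.

If structure looks normal, film touch-evoked escapes to look for weakness. Evans blue injection is better if you suspect leaky membranes, and longer treatment in fed juveniles is better for modeling chronic wasting.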